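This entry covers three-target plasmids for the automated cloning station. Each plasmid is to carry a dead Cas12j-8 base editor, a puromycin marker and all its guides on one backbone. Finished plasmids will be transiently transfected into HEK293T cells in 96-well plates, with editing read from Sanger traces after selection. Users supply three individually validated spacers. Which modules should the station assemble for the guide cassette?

1. Select the endCas12j-8 backbone. Its five arginine substitutions improve base editing, often by severalfold or more.
2. Load one U6 module and three spacer modules, each beginning with a direct repeat. This layout edits all three targets in plasmid-transfected, selected HEK293T cells.
3. Leave tRNA and ribozyme linkers off the deck. They look essential because Cas12j array processing in vitro depends on RuvC, which this editor has lost the use of. The array works in these cells regardless, and linkers make the assembly longer and more complicated.
4. Reserve comparison wells for a mixture of the same three guides expressed singly. Use the same backbone and total plasmid amount, so that editor and guide DNA are matched. A target base that is consistently less edited in the array wells marks an efficiency cost at that position.
5. Choose the end module. One terminal HDV ribozyme gives about the editing of separate guides, while the ribozyme-free ending is efficient but not established as equal. Fit the ribozyme for users who request that known equivalence, and run all other orders without it.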